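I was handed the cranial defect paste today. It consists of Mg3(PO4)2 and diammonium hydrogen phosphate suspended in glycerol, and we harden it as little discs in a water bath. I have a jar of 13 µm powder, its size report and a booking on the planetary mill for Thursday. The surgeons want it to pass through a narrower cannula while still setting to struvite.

My instinct is to grind the whole jar, but that could wipe out the struvite without increasing conversion or easing injection. Fines apparently keep bath water out, even from little discs, so the less hydrated dittmarite forms instead. I will leave three quarters coarse and take just one quarter to 3–4 µm, which should improve packing and flow. Since the evidence is slim, I will check cannula force and set phases against our unblended paste, then keep only as much fine powder as the surgeons need.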